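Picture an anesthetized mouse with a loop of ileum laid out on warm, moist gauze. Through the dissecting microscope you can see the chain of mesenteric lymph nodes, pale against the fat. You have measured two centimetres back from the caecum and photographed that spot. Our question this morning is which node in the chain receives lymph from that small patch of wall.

Most people would reach for 2% Evans blue or Chicago blue. Both drain, but they spread too widely to tie one patch to one node. India ink and graphite stay put, yet show no visible drainage. So inject 10 µl of black Chinese calligraphy ink just under the serosa. It stays local and reaches the node within seconds. Follow the darkened vessel and photograph at one minute. Black inks are not interchangeable here, and the evidence is qualitative, with one brand of each, so check first that yours both stays compact and drains.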